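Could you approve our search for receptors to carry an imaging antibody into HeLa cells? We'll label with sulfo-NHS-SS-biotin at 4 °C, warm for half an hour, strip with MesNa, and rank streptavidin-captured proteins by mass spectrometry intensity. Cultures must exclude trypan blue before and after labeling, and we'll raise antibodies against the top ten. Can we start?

Your dye test answers the common fear that the reagent will get into leaky cells and label cytoplasm.

I'm more concerned that you rank by the amount left after a clearing step. What such a step misses scales with what was there, so a sliver of something plentiful can outweigh all of something scarce.

An abundant protein that stays on the membrane, with a little biotin uncleaved, could therefore outrank a rare receptor that enters efficiently. You might spend months on an antibody that remains outside.

Before starting, find out whether leftover surface label is imitating uptake in your hands. Experience varies, with HeLa residuals running from less than 0.1% to roughly 2%. Compare warmed and never-warmed cells, both stripped, against an unstripped total. If the cold signal is an appreciable share of the warm one, cover it after quenching with free streptavidin, at 25–50 µg/mL for 30 minutes on chilled, intact cells. Titrate until the cold sample looks unlabeled, checking that internal staining holds, and wash five times before lysis. Take a never-warmed sample through the identical workflow, and rank candidates only after deducting its signal from every peptide.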